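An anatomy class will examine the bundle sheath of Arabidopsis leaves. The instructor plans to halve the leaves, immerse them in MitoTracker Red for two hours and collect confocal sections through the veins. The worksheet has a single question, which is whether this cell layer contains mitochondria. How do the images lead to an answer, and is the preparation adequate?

Start with how the image forms. Dye enters cells and accumulates in mitochondria, which appear as bright bodies. Each body supplies a location and a length.

After a two-hour staining soak, lengths in cut Arabidopsis leaves exceed those in unstained reporter leaves, so they cannot define normal size. This worksheet, however, uses only location. A longer mitochondrion still lies in the same cell, so the answer is unchanged.

It follows that ordinary staining is adequate. Stain as planned, focus within the bundle sheath, and answer yes on finding labeled mitochondria inside its cells.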